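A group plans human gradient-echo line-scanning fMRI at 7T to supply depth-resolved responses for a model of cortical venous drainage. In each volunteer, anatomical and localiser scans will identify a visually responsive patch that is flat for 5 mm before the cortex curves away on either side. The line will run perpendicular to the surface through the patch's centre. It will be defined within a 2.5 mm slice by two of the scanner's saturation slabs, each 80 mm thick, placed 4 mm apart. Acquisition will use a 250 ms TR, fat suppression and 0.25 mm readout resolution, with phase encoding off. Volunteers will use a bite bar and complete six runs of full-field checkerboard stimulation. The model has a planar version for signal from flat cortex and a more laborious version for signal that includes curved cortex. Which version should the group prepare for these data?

With phase encoding off, every surviving signal at a given position along the readout is summed, wherever it lies across the slice. The planar model therefore requires that nearly all the responding signal come from the flat 5 mm. The 2.5 mm slice fits comfortably, but the nominal 4 mm gap leaves only 0.5 mm to spare on each side.

Head motion could consume that margin, although a bite bar should keep it small in cooperative volunteers. Scalp fat displaced along the readout is dealt with by fat suppression, and 0.25 mm sampling gives about eight points across visual cortex. None of these alone would justify the harder model.

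How sharp are the edges of the gap? A saturation pulse passes gradually from full effect to none, over a distance that scales with slab thickness for a given pulse shape. Even a transition of one tenth of the thickness would span 8 mm for these slabs, twice the gap itself. The pulses will therefore partly saturate the intended line while leaving appreciable magnetisation several millimetres beyond it. The true profile should be a rounded peak with shoulders extending past the flat patch. Uneven transmit fields at 7T are likely to leave further residual signal within the slabs.

If the flanking tissue were unresponsive, it would mainly dilute the percentage signal change. A full-field checkerboard, however, will also drive the neighbouring visual cortex. As that cortex curves away, its layers and pial veins project onto readout positions belonging to other depths in the patch. Pial veins give particularly large gradient-echo responses, so even modest leakage could place a superficial response at an apparently middle or deep position. A planar fit would absorb this into its drainage parameters, and averaging six runs would preserve the bias.

The group should prepare the version that includes curved cortex. Some contamination is very likely, though its size depends on the pulses and each volunteer's folding. One phase-encoded image per volunteer, with identical slabs and TR, would supply the line profile for weighting that model.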